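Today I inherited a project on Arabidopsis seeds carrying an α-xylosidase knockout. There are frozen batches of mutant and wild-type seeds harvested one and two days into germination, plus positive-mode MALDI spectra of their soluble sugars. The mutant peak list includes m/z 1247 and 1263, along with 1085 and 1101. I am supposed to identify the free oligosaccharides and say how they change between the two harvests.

A quick report would list two sugars, each with sodium and potassium adducts, and could thereby overstate both while missing major oxidized products. Germinating seeds without α-xylosidase can contain a substantial oxidized pool. Oxygen adds 15.995 Da, while potassium in place of sodium adds 15.974 Da. I would need resolving power above 50,000 to split them, so for now 1263 and 1101 could each be either species or a mixture.

First, I will extract the seeds at 70% ethanol, omitting glycanase so that I do not release wall fragments. I will centrifuge, dry the supernatant and take it up in water. An unmodified standard will go through in parallel to reveal any oxidation I cause.

Second comes the decisive measurement, which is LC with high-resolution negative electrospray. I can use size exclusion in 50 mM ammonium formate with 0.1% formic acid. Looking at [M−H]⁻ takes the metals out of the question.

Third, I will search for both members of every expected pair. That means 1223.394 and 1239.389 for Hex₅Pent₃, and 1061.341 and 1077.336 for Hex₄Pent₃. Searching only the lighter masses could make the mutant look nearly empty.

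Fourth, I will fragment the heavier ions. A normal 4-substituted reducing-end hexose loses 120 Da across the ring, so losing 136 Da (1239 to 1103, or 1077 to 941) puts the oxygen there. For 1077, ions at 131, 149 and 293 would support xylosyl side chains, and 647 and 353 would reflect further backbone cleavage. Anything without usable fragments stays tentative.

Fifth, I will integrate each form separately and normalize to sucrose, but only if sucrose holds steady across harvests and genotypes. I cannot quote molar proportions without standards, because oxidation may improve ionization.

Finally, I will respot the MALDI samples with excess sodium. Potassium adducts should shrink relative to their sodium counterparts, although a partial drop still allows a mixture. Even if I confirm oxidation, I will leave its cause and function open.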